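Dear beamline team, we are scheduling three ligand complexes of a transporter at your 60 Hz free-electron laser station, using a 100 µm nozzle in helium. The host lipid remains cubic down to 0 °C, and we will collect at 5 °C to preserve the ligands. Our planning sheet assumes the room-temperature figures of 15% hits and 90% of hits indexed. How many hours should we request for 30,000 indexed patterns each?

Dear colleagues, the usual fear is that chilled lipid will crystallize, but yours stays five degrees above its limit. I am less sure about carrying a yield from one temperature to another when nothing confines the sample. An unsupported stream can change thickness as its consistency changes, and a thicker one puts more particles in the beam.

Your sheet assumes that each pulse crosses the same depth of lipid, warm or cold. I suspect it underestimates hits and overestimates the share indexed, so you might book too long and then mistake good samples for damaged ones.

Cooled cubic phase can extrude wider and pile up under the pulses instead of detaching, probably through stiffening. Hits can about double, and although overlapping patterns probably spoil some, indexed frames increase. That rests on limited experience at 30 Hz with a narrower nozzle, so it needs checking here.

Your figures give about an hour of collection per complex. Request those three hours plus setup, and bring spare samples in case you finish early. Start with brief warm and cold runs, averaging dozens of beam-on stream diameters for each, then rebuild the schedule from the cold run's indexed frames per collected frame.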